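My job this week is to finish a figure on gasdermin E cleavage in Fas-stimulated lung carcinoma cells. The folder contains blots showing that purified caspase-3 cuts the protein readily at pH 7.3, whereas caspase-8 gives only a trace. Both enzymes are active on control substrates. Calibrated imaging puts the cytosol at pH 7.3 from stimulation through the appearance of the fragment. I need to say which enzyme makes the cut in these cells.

Is there a reason to distrust that faint band? There would be if the cells acidified. Caspase-8 cuts gasdermin E considerably better at pH 6.5 than in standard buffer and may bypass caspase-3 in acidic cells, though the evidence is slim. In that situation I would compare buffers across the cellular range first. These cells, however, sit at 7.3 throughout the period when the fragment forms. The assay already matches them, so I can take it at face value.

I will run an ordinary dose and time series in the same buffer, with an enzyme-free control, and compare the fraction cleaved on one gel. Because both caspases cut at Asp270, band size cannot identify the enzyme in cells, and I will knock down each separately. Losing caspase-3 should remove most of the fragment. Losing caspase-8 should too, since it acts upstream in Fas signalling.

If that holds, the figure will show the established caspase-3 route, and the legend will say that direct cleavage by caspase-8 is weak at pH 7.3.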